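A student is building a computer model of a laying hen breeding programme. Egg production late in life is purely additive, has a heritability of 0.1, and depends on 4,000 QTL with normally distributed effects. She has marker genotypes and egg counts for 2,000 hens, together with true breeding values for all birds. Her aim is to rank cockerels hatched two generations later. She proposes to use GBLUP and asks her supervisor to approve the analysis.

**1. What do the 4,000 QTL imply for her choice?**

They make the trait highly polygenic, so no small group of loci dominates the genetic variance. GBLUP's assumption that all markers share one prior variance suits this architecture, and her proposal is sound.

**2. When would a random forest deserve attention, and do her limited, noisy records qualify?**

A tuned forest can outperform GBLUP on an additive trait with roughly 50 QTL, probably because it concentrates on markers beside the largest ones. In that setting, 1,000–2,000 reference animals and a heritability of 0.1 favour it. Her records match those conditions, but the necessary sparsity is missing. Forest accuracy drops as QTL are added, while GBLUP's stays about the same. The exact crossover is uncertain, but thousands of loci lie far beyond it.

**3. How should she proceed?**

She should build the genomic relationship matrix, fit GBLUP to the hens' records, and predict the cockerels. She can then correlate predictions with true breeding values and confirm that regressing true on predicted values gives a slope near one.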